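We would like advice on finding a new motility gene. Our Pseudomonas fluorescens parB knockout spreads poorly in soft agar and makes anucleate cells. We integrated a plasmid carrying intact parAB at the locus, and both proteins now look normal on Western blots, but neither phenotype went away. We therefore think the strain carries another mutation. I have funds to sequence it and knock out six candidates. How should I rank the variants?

Hold the money until you have repaired parB itself, because your results do not yet establish a second mutation. In P. aeruginosa, a parB integrant with wild-type-looking ParA and ParB levels can still missegregate chromosomes and move poorly, yet recover once the locus is returned to its original structure. Subtle dosage imbalance is a likely but unproven explanation. The evidence covers one allele in one background, so test it in your strain.

Use a sacB vector to exchange the knockout allele for wild type, selecting the second crossover on sucrose. Verify by PCR and sequencing that no vector, duplication or mutant allele remains. Then assay parent, knockout, integrant and revertant in one medium at one growth phase. Score at least 5,000 cells per strain for missing nucleoids, and measure swimming and swarming separately.

If the revertant recovers, the defects map to the replaced region and you can cancel the gene hunt. If it stays defective, sequence it alongside the parent and knockout, and prioritize variants shared by the defective strains but absent from the parent.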